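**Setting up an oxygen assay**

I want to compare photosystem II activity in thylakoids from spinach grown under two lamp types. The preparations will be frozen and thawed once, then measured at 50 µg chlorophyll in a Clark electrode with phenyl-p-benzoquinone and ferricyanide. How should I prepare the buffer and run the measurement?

**Best answer**

Many would worry about a proton gradient slowing electron flow, but freeze-thawed membranes leak protons and need no uncoupler.

Your electrode does record production minus consumption, which misleads when a sample appreciably uses up what it makes. Pine thylakoids do so in the light even with these acceptors, shortening summer rises and reversing spring traces, so they need nitrogen purging before and just after sample addition. But yours are from spinach, where purging makes little difference.

Use ordinary air-saturated buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Calibrate at the assay temperature, add thylakoids in darkness, seal without bubbles and record the baseline. Illuminate for 60 seconds, then compare the drift-corrected early slopes per milligram of chlorophyll.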